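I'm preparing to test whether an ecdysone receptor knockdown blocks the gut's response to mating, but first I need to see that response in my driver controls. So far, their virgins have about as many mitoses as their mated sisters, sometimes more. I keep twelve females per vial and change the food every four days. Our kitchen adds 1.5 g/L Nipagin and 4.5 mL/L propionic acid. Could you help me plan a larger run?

Before dissecting more flies, tilt the virgin vials under a lamp and look for a glossy, mucous surface. Microbes can form slime on that recipe, possibly because virgins leave no larvae to disturb it. The gut responds with extra divisions, which could explain why your virgins match or exceed their sisters. A larger run would preserve that bias.

1. Watch virgin vials daily through one normal four-day interval.
2. If film develops, request food with 3 g/L Nipagin, matching solvent across recipes. This is an experience-based starting dose, so check survival and egg laying.
3. Run virgin and mated flies on that food with transfers every two days, or daily if film persists. Keep both groups on your old routine alongside them.
4. Log every surface at transfer, dissect at a fixed time after mating, and compare vial means.

If the cleaner routine lowers virgin counts and uncovers a mating response, adopt it for every genotype, deciding in advance to exclude and report slimy vials. If both groups end up low, investigate mating success, timing and strain before starting the knockdown.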